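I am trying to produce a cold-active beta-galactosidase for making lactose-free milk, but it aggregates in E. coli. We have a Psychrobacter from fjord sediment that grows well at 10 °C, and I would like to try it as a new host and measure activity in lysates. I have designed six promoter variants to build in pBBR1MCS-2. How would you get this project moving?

The usual first move is to build all six in that broad-host-range backbone, but they could all fail together if your Psychrobacter cannot replicate it. Begin instead with a shuttle carrying a replicon from a Psychrobacter plasmid, such as pPS-BR, or graft such a replication module into your vector.

Plain pBBR1MCS-2 does function in at least one strain, and outcomes vary by laboratory, so try it in parallel. Introduce each backbone empty into the fjord isolate, confirm that it comes back intact, and check retention through an unselected production run. Build your variants in whichever passes.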